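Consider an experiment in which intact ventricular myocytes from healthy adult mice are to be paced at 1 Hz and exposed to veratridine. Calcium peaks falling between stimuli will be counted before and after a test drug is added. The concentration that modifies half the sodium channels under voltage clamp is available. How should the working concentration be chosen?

Begin at 20 nmol/L and adjust by unpaced events and cell survival. This follows from how the peaks arise. Modified channels pass late sodium current, which shifts sodium/calcium exchange toward calcium loading and favors release between stimuli. The count thus reports a disturbed cell, which need not require modifying half its channels. In these myocytes, 20 nmol/L yields extra peaks within minutes, whereas higher doses appear to cause irreversible overload. Check any voltage-clamp dose against 20 nmol/L and vehicle in a few cells over the full protocol, and adopt one that sustains events above vehicle in surviving cells.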